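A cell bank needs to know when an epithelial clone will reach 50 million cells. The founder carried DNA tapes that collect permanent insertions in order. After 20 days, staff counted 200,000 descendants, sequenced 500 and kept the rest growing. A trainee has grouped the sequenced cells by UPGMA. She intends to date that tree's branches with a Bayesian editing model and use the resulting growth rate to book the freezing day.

**1. How do these records arise, and what does that imply for dating?**

Cells inherit insertions and append more, so an ancestor can hold only the leading edits common to all its descendants. A wrongly grouped cell makes ancestors look barely edited, and hence early. This may explain why re-dating a locked UPGMA tree can more than double apparent growth.

**2. How should she obtain the rate?**

She should infer topology and times jointly in SciPhy, with a 20-day origin. If computing is scarce, she should multiply the UPGMA branches by 20 over the root height and fit a birth-death-sampling model without changing them. Either way, she should estimate the sampling fraction, because imposing 500/200,000 can bias net growth r, which is birth minus death.

**3. When should she book?**

With steady expansion, the remaining wait is ln(250)/r, or about nine days if r is 0.6 daily. Doubling r halves the wait, leaving her far short of cells. Support for these approaches is thin, so she should first compare exp(20r) with 200,000 and ln(2)/r with the line's usual doubling time.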